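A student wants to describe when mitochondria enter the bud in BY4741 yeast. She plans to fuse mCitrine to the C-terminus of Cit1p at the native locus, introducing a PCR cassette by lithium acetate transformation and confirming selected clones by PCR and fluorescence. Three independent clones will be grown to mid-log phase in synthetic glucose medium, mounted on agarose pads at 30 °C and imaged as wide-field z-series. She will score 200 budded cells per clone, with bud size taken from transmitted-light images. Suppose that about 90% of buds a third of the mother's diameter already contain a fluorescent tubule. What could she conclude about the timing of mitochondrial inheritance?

The measurement depends on Cit1p-mCitrine marking mitochondria without changing how they move. Cit1p is a matrix protein with an N-terminal targeting sequence, so a C-terminal tag leaves import intact, and expression from the native locus avoids overloading the organelle.

The tag could nevertheless reduce citrate synthase activity. For that to alter the conclusion, the defect would have to change mitochondrial transport into the bud. That transport depends on actin cables, Myo2p and its adaptors, and cells growing on glucose obtain most of their energy by fermentation. Even cells unable to respire pass mitochondria to their daughters. A partial enzyme defect is therefore unlikely to shift the timing appreciably, and it would hardly make entry artificially early. Normal tubular morphology and agreement among three clones also weigh against a damaged transformant. Growth on glycerol or acetate would matter more if she wished to make claims about metabolism.

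Glucose also represses CIT1, so a dim tubule in a small bud might be missed. The protein is normally still readily visible, however, and z-series cover the whole bud. With 90% already positive, missed tubules could add at most ten percentage points and would only strengthen the case for early entry.

She could conclude that, under these conditions, mitochondria enter the bud early in its growth. About nine in ten buds have received a tubule by the time they reach a third of the mother's diameter, or roughly 4% of its volume if both are treated as spheres. Entry therefore usually occurs at or before this stage, well ahead of nuclear division and cytokinesis. Plotting the positive fraction against bud size, including the smallest buds, will show the typical size at entry. Time-lapse imaging would be needed only to express that in minutes or to establish whether the first tubule stays.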